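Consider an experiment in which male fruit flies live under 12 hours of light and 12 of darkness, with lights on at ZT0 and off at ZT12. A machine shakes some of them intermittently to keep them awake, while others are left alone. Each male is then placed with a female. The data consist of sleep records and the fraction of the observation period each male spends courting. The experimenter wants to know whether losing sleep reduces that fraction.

At a fixed shaking strength, three settings generate these data: window length W, end time E, and the fraction f of each minute spent shaking.

W and E determine which hours of sleep are disrupted and when courtship is measured. The natural choice, W = 12 hours and E = ZT0, leaves courtship nearly normal, so it invites a false general conclusion that sleep is irrelevant. Moving E to ZT4 yields a reduction. Raising W to 16 hours yields a severe deficit at either ending. Hence use 16 hours for a strong effect, or cross both lengths with both endings to map it. Each ending needs undisturbed controls. Since the test moves with E, this cannot separate window placement from test time, and masking by dawn arousal remains an untested explanation.

Lengthening the window also increases mechanical exposure S:

S = W × f.

To vary wakefulness while holding exposure fixed, we therefore require:

f₂ = f₁ × W₁ / W₂.

For ZT12-ZT4 at 15 seconds per minute, S = 16 × 0.25 = 4 hours. An eight-hour control thus needs f₂ = 0.5, or 30 seconds per minute. Mechanical stress can fade with rest, so E must match too. This fixes the control at ZT20-ZT4. If these males court much more, total shaking cannot explain the difference, and prolonged sleep loss is implicated.

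Measurement must also match. Give about 24 males per group a 10-minute assay, starting about 30 minutes after E.

Finally, W does not measure sleep need. In parallel flies, calculate both sleep lost and rebound, which is recovery sleep minus sleep in the same hours before deprivation. Record walking to exclude immobility.

The arithmetic is general, but the schedule effects have a slim evidence base. Pilot them with your own strain, chambers and target females.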